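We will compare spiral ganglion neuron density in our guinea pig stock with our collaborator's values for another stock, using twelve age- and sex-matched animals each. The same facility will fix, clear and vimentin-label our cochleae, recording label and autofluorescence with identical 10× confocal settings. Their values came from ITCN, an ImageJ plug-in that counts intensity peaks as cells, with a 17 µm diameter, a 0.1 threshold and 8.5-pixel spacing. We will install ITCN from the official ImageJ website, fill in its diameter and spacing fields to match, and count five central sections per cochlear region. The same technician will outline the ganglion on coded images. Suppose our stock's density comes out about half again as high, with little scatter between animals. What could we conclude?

A 50% difference with twelve animals per stock and little scatter is very unlikely to be sampling noise, and matching removes age and sex as explanations. Tight scatter says nothing, however, about an error applied equally to every animal in one group.

Tissue shrinkage could be such an error, but raising density by half requires a one-third reduction in the measured area or volume. That is implausible with the same facility preparing both sets. Outlining would need a similarly large bias, which one technician working on coded images is unlikely to introduce. Identical confocal settings should also preserve the pixel scale, so 8.5 pixels represents the same distance.

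The counting is less fully matched. The collaborator specified diameter, spacing and threshold, whereas the plan enters only the first two. The threshold will therefore be whatever the downloaded copy uses, whether as an editable default or a fixed internal value. Sharing the name ITCN does not establish that two copies have the same version or apply a threshold of 0.1.

That omission could matter greatly, because the threshold decides which intensity peaks become cells. Vimentin labeling and autofluorescence produce many weaker peaks from glia, fibers and background texture. A lower cutoff admits these, while a higher one discards dim neurons. The spacing rule suppresses close duplicates but still permits false peaks between cell bodies. With uniform staining and imaging, the proportion of extra counts would be similar in every cochlea, producing just the large, consistent offset described.

The result could not yet be read as a difference between stocks. An unmatched threshold is a credible risk, although whether it explains the whole gap cannot be known from these numbers. Both sets of raw images should be counted with the collaborator's own copy of the plug-in, with all three settings confirmed. A gap that persists would support a real stock difference, and one that disappears would have come from the software.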